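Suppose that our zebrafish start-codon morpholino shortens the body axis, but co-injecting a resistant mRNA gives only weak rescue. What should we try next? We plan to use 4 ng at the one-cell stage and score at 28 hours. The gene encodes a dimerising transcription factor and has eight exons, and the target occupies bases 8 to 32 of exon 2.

Rescue assumes that you have simply taken something away. Your reagent, though, can also land on an interior segment of the unprocessed transcript. Masking such a segment probably makes it harder for the cell to recognise, so an altered product may be assembled without it.

If exon 2 drops out here, the morpholino's site goes with it. A downstream in-frame AUG, if there is one, could then yield a truncated factor that interferes with its dimer partner. You might write off the weak rescue as toxicity, or keep raising the mRNA dose to no purpose. For your fish gene this is only a suspicion, but it is quickly tested.

Morpholinos inside internal exons can induce skipping despite covering the start codon, and those across junctions can induce intron retention with only about 12 bases paired. Your next step should be RT-PCR from exon 1 to exon 3, using embryos given 4 ng and control-injected clutchmates. Treat with DNase, include a tube lacking reverse transcriptase, and look both below and above the normal band. Sequence anything new and inspect its reading frame. Then repeat the phenotype and rescue with a non-overlapping morpholino, preferably well inside exon 1.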